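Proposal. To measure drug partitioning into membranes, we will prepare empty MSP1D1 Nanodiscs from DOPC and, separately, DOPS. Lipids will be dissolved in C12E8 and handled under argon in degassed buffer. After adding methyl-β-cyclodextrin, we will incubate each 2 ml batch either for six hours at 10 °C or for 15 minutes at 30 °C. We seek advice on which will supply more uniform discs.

Review. Oxidation of unsaturated lipids is the customary objection to warming, but the exclusion of oxygen answers it. My concern is that the first option couples near-immediate detergent removal to slow molecular traffic. Particles forced to form faster than they can trade material are liable to end up uneven.

This probably explains why cyclodextrin gives poorer discs in the cold, where lipid exchange would struggle to keep up. Both proposed lipids are affected. The applicants would risk losing yield and measuring partitioning into a less well-defined population.

I recommend the second option. Both lipids are fluid at 10 °C, but clearing the phase transition is not enough, and prolonged cool incubation should not be trusted to make up the difference. The methods should specify 5 minutes of prewarming, a single equimolar addition of cyclodextrin with immediate mixing, and 15 minutes at 30 °C. The batches should then be cooled to 4 °C for clarification and size exclusion.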